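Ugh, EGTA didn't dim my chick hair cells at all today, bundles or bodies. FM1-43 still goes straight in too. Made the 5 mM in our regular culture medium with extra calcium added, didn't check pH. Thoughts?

My bet is that the extra calcium used up your EGTA. It binds calcium one to one, and most media already contain 1 to 2 mM, so another 3 mM or so would exhaust it. Breaking tip links takes roughly submicromolar free calcium, and the continued FM1-43 entry suggests yours survived.

In order of likelihood, I'd address these:

1. There was too much free calcium. Add up the calcium from the medium and your supplement. If it approaches or exceeds 5 mM, you have your explanation. Remake the EGTA in calcium- and magnesium-free HBSS with 10 mM HEPES and no serum.

2. The pH dropped. EGTA releases protons as it binds calcium and chelates much less well in acid, so this could matter even if you added little calcium. Measure any leftover solution, and adjust the new one to 7.4 with NaOH after everything is in. The free acid also needs NaOH to dissolve, so make the stock at about pH 8.

3. The FM1-43 exposure was too long. Over minutes, endocytosis labels cells even without transduction. Use about 3 µM for 10 to 30 seconds, wash immediately and image promptly.

For the next run, rinse twice in calcium-free saline, treat for 10 to 15 minutes, then return to normal saline and test straight away, since chick tip links regrow over hours. Run an untreated piece alongside at identical imaging settings. If you're reading a calcium indicator, compare before and after in normal saline, so that you can separate lost transduction from simple calcium removal.

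FM1-43 uptake should fall sharply. If it doesn't, switch to 5 mM BAPTA in the same buffer, which is faster and much less sensitive to pH. It's also worth giving one piece 100 µM benzamil before and during the dye pulse. If that blocks uptake, the assay works and the chelation is at fault. If it doesn't, look at dye timing or damaged cells.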